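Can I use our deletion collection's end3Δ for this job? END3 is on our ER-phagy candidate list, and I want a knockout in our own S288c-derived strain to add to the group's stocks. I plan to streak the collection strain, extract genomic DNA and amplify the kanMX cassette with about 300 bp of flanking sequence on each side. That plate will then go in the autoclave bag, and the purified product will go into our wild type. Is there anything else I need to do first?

Yes, use it, and follow the ordinary procedure.

The collection's end3Δ causes trouble when people treat its health as a guide to how a new knockout will behave. Fresh knockouts are temperature sensitive and become too damaged to analyze after 16 h in rapamycin, while the collection strain holds up much better. Only one collection strain has been compared, without quantification, and a suppressor picked up during passaging is the best guess at the cause. Someone planning an overnight ER-phagy assay around that strain therefore needs to count dead cells in fresh knockouts first.

You are using it only as a PCR template. All you will transfer is the marker and a little flanking DNA, so a suppressor elsewhere in its genome would stay behind. How well the donor tolerates heat or rapamycin has no bearing on your construction.

1. Streak the donor on YPD with G418 and prepare DNA from a single colony.
2. Amplify the cassette and flanks with a proofreading polymerase, running wild-type DNA alongside. Check the product sizes, and use a primer inside kanMX to confirm that the marker sits at END3.
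3. Purify the product and transform your wild type by the lithium acetate method. Include a control without DNA.
4. Let the cells recover in YPD for a few hours, then plate on G418. Incubate at about 25 °C, since new end3Δ cells grow poorly at high temperature.
5. Restreak several transformants to single colonies. Confirm both integration junctions by PCR, using outer primers that lie beyond the transformed fragment, and confirm that the END3 coding sequence is absent.
6. Freeze at least two independent verified isolates promptly.

You need no survival pilot on the donor and no degron strain for this job. Go ahead and amplify the cassette.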